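Measuring coupling capacity on beads loaded with quantum dots

When planning conjugation to carboxylated beads, it is natural to take capacity from conductometric titration or from unloaded beads. Both overestimate it for 2 µm non-crosslinked polystyrene loaded with 10 nm CdSe/CdS dots capped with oleic acid and oleylamine. Small-amine coupling falls by about two-thirds after loading by swelling in butanol/chloroform, and by about a third when fewer dots are added during polymerization, yet the titrated carboxyl total rises. The dots collect at the surface after swelling, and on or just beneath it after polymerization. Capacity can fall even with zeta potential unchanged.

The dots may bind and block bead carboxyls, while their oleate may add groups that only protons reach. Neither explanation is established, and the loading process itself could be changing the surface.

Measure capacity on the loaded beads with a reporter that is bound, released and read in the supernatant. This reveals the loss that titration misses. Titration overstates capacity roughly tenfold on loaded beads, against about threefold on unloaded ones.

Activate 5 mg of beads with excess EDC/sulfo-NHS in MES, pH 5, for 1 hour. React overnight in phosphate, pH 8, with 0.2 µmol of N-APPA, an amine bearing a pyridyl disulfide. Wash, cleave with 4 mM TCEP for 45 minutes, and read the released 2-thiopyridone in the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). This N-APPA dose cannot report more than 40 nmol/mg, so confirm saturation with a higher one.

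Toluidine blue is a simpler alternative that reads about a third lower and ranks beads the same way. Incubate with 3.2 mM dye at pH 8 for 20 minutes, wash, desorb in 1% SDS for 30 minutes, and read at 632 nm (ε = 50,000 M⁻¹cm⁻¹). Normalize to the recovered dry bead mass.

Start with these assays for other nanocrystals and beads too, but don't assume the same loss. Dots added during polymerization collect in the core of crosslinked, carboxyl-free beads. Loading with the dye rhodamine B isothiocyanate lowers the titrated total, and dyes shouldn't be assumed to preserve coupling. Titration remains appropriate for counting total acid groups.

Whether route or dot dose sets the size of the loss isn't established. Before changing either, run toluidine blue on untreated, dot-loaded and mock-loaded beads (same process, no dots) to separate the effect of the dots from that of the process.

How well small reporters predict DNA or protein coupling isn't established, so run a small trial before committing costly material. Plan that conjugation from the capacity measured on the loaded beads you will actually use.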